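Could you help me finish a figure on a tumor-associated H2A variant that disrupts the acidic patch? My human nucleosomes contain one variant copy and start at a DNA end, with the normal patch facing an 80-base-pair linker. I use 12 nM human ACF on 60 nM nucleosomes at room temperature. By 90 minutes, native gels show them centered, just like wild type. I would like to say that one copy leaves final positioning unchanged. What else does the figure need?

It mainly needs much later samples and a reaction with excess ACF. ISWI moves an octamer toward its working patch, so I expect your variant to cross the center and continue toward the opposite end. ACF binds as a dimer, and at most 12/(2 × 60), or a tenth, of your nucleosomes hold a pair at any moment. With so little enzyme, leaving the center can take overnight to days, and a 90-minute gel can look entirely normal.

1. Repeat your reaction with enough volume to sample at 0, 1, 4, 16 and 60 minutes and at 4, 17, 48 and 90 hours. Watch for the raised band to come back down.
2. Alongside it, run 150 nM ACF, adding 15- and 30-second samples so that you catch the rise. This should reveal the destination much sooner.
3. Include symmetric wild-type nucleosomes, which should center and stay there. Keep a no-ATP tube for all 90 hours to expose spontaneous sliding or disassembly.
4. Express centered, end-positioned and free DNA bands as fractions of each lane. Free DNA or hexasomes that require ATP may be real products of sliding off the end.
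5. Call a position final only when late samples several-fold apart, such as 17 and 90 hours, match each other and resemble the excess-enzyme reaction. If the concentrations disagree, first suspect that the slower reaction is unfinished.
6. If movement stalls, give one aliquot fresh ATP and another fresh ACF to test for exhaustion. If bands are still shifting at the last sample, report only the direction.
7. Map the products by histone-DNA cross-linking. Mobility cannot distinguish the ends, and octamers may overhang an end by a few tens of base pairs.

The multi-day estimate comes from qualitative gels with fly ACF. Your human enzyme may be faster, so shorten the schedule if your pilot supports that.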